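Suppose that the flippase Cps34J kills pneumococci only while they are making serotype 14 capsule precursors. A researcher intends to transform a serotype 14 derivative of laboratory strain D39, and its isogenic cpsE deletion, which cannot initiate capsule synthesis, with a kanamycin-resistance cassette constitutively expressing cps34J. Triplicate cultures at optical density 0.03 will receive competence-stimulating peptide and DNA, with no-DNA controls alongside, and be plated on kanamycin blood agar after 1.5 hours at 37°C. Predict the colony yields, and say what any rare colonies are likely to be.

A colony requires DNA uptake, integration, expression of resistance and continued growth, so failure at any of these steps could resemble killing. The main alternative is that the encapsulated strain simply transforms poorly, which no-DNA controls cannot reveal. Capsule can reduce transformation, but D39 derivatives at low density generally respond well to synthetic competence peptide. A penalty of severalfold, perhaps tenfold, is plausible, whereas mimicking lethality would require a loss of roughly a thousandfold or more. A harmless flippase should therefore still give plenty of colonies in both strains. Transforming each with a kanamycin-only cassette at the same locus would measure the difference directly.

A second concern is that survivors could be mistaken for cells that tolerate the flippase while making capsule. Selection demands only kanamycin resistance, so any transformant lacking either functional Cps34J or its precursor will grow. Such variants arise through errors in the donor DNA or spontaneous capsule mutations, and unencapsulated cells may be somewhat enriched by better uptake. They should nevertheless form a small minority, too few to hide the killing. Spontaneous kanamycin resistance should be rarer still and would appear on the no-DNA plates.

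The cpsE deletion should thus yield abundant transformants, roughly thousands or more per millilitre depending on the DNA, while the serotype 14 strain should yield none or a handful, orders of magnitude fewer. The no-DNA plates should be essentially empty. Rare serotype 14 survivors are most likely to be escape mutants, carrying either an inactivated cps34J or its promoter, or a mutation that stops precursor synthesis, especially in cpsE. Defects later in the pathway are less likely because they strand the lipid carrier and are themselves harmful. Smooth colonies that react with type 14 antiserum point to a broken cassette, while rough, nonreacting colonies point to capsule loss. Sequencing cps34J and cpsE should identify most of them.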